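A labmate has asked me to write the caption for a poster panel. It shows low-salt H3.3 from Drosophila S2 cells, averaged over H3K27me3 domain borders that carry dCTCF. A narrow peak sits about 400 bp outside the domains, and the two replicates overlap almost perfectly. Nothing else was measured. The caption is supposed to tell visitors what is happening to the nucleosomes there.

I must not write "suggests faster turnover." H3.3 follows turnover across the genome, including at GAF sites, but at dCTCF-bound borders it peaks where metabolic labeling shows less replacement than nearby. Matching replicates only establish that the enrichment is reproducible. My caption will read, "H3.3 is enriched beside these borders, although existing labeling data point to locally lower turnover." That evidence is only an average from one cell line. To check it ourselves, we would label new histones and compare the peak position with its flanks, allowing for nucleosome occupancy.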